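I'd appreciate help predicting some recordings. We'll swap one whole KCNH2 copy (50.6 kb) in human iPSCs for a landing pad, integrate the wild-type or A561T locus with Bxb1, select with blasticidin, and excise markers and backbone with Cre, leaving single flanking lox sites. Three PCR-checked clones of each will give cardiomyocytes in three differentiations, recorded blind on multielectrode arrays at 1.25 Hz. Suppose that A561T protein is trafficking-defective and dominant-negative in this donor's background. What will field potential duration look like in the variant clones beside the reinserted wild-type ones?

Let's draw both genotypes. Each has one untouched KCNH2 copy and one reinserted copy between lox sites, and each has been through Bxb1, blasticidin, Cre and cloning. The only designed difference is A561T.

Could the engineering itself change repolarisation? It could, but a general shift would appear in both groups. We should look harder at reduced expression from the reinserted copy, because that would not cancel exactly: controls would lose functional channels, while variant cells would make less interfering protein, narrowing the gap. To erase it, though, that copy would have to be nearly silent. With the whole locus back in its native position and the markers and backbone removed, two flanking lox sites are unlikely to do that. An odd clone is possible, but is unlikely to shift all three of one genotype together.

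Now we count channels. hERG is a tetramer, so with equal expression and random assembly, only one channel in sixteen has four wild-type subunits. Some mixed channels may reach the surface, but we expect IKr to fall by more than half. These cardiomyocytes depend heavily on IKr to repolarise, and pacing both groups at 1.25 Hz removes beating rate as an explanation, provided they follow each stimulus.

We should therefore see clearly longer field potential duration in the A561T clones than in the reinserted wild-type clones. As a rough estimate, the difference will be tens of milliseconds to over a hundred, depending on maturity, and we can reasonably attribute it to the variant.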